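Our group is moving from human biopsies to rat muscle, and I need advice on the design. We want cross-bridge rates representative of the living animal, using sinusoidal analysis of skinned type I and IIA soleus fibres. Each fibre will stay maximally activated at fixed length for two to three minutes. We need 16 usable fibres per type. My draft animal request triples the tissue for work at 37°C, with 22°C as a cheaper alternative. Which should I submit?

Pilot a gentle protocol at 37°C before committing to either option. Fast fibres have a reputation for deteriorating when warm, but attachment and length changes probably explain much of it. Suitably prepared human I and IIA fibres both suffer only about 5% exclusions. That expectation comes from one laboratory and cannot be assumed for rats. Cooling, meanwhile, changes the rates you want.

Keep all the precautions together. Fix both ends with glutaraldehyde and clip onto the fixed tissue. Supply 5 mM ATP, 15 mM creatine phosphate, creatine kinase and 1 mM dithiothreitol. Activate maximally once at 15°C, relax, reset sarcomere length, and warm over 1–2 minutes. After low-EGTA pre-activation, activate and oscillate by just 0.05% of fibre length. Count a poor fit or a tension drop above 10% as failure, and type the failures too.

For each type, calculate 16/[(1 − pilot failure fraction) × its share on your gels], and request tissue for the larger total. IIA fibres are a minority in rat soleus, so scarcity may dominate. If failures clearly exceed 12%, examine your fixation first.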